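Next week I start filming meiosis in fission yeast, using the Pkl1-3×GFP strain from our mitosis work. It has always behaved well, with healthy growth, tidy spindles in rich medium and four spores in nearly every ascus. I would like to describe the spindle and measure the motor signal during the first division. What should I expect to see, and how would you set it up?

Expect partial loss of Pkl1 function despite those controls: normal-looking assembly, a longer metaphase with a shorter spindle, and anaphase protrusions in essentially every zygote. Such spindles often still produce four spores.

Film tagged and untagged strains every minute through breakdown in rich-medium mitosis, mating-medium mitosis and meiosis I. Compare each phase separately, scoring protrusions directly because length traces miss them. Measure GFP relative to tubulin only where the strains match, probably one minute before the metaphase plateau. Describe the later phases from untagged cells or another validated tag.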